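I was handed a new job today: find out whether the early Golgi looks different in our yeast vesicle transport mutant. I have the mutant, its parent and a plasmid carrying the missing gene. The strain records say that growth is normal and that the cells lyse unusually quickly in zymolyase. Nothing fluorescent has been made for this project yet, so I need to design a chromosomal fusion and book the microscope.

My reflex is Anp1 or Mnn9, but that zymolyase note suggests a weak wall, and both proteins help make wall mannan. A bulky tag might be more than these cells can bear, however well they grow. Even if I got the strain, faulty recycling could drain the enzyme from the Golgi, and I would mistake dim cisternae for lost ones. A smaller tag would leave that problem intact. Vrg4 serves the same enzymes, so it goes too.

I need something outside that pathway, ideally already tagged in this mutant. I'll search the freezer database first. Failing that, I'll try Yol107w-3×EGFP, which ecm9Δ tolerates. The precedent is only that one deletion, so I can't assume mine matches.

I'll transform parent and mutant together, with SEC7 tagging alongside, and drop my candidate if it alone fails only in the mutant. Next I'll check it against Anp1 in the parent and Sec7 in both. Counts must wait until I've compared total and punctate intensity, and the plasmid should reverse any real difference.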